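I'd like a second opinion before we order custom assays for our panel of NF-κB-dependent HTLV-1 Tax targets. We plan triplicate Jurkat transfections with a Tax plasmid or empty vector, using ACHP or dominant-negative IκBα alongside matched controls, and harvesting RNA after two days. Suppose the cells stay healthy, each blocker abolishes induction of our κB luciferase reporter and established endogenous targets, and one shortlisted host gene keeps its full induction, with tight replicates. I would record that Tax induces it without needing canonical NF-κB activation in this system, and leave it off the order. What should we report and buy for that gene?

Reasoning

Reading a blocker experiment this way depends on the block reaching the cells that express Tax. In a transient Jurkat transfection, a reporter alone could mislead you, since plasmid and chromosomal promoters can differ in sensitivity. But your established endogenous targets also lose induction, so the pathway is blocked where it matters. An unusually sensitive gene might get by on residual activity, though I would expect at least some loss of induction with two blockers acting at different steps.

Next I wonder whether the treatment itself could hold the transcript up. Stress or an off-target effect of ACHP might do that, but the cells are healthy, the controls are matched, and dominant-negative IκBα is unlikely to share the drug's side effects. A stable RNA made before inhibition took hold is another possibility at two days. However, a cotransfected repressor accumulates alongside Tax, leaving little opportunity for an early burst large enough to mimic full induction.

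Is independence biologically plausible? Yes, because Tax also activates transcription through CREB/ATF and serum response factor. It engages noncanonical NF-κB too, which these blockers do not cleanly test, but your wording already limits the claim to canonical activation in this system. That possibility alone gives you no positive reason to put the gene on the panel.

I am fairly confident your reading would be right. Report that Tax induces the gene in Jurkat cells at two days without a detectable requirement for canonical NF-κB activation, showing the suppressed reporter and endogenous targets beside it. Buy no custom assay for that gene, and proceed with the rest of the order.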